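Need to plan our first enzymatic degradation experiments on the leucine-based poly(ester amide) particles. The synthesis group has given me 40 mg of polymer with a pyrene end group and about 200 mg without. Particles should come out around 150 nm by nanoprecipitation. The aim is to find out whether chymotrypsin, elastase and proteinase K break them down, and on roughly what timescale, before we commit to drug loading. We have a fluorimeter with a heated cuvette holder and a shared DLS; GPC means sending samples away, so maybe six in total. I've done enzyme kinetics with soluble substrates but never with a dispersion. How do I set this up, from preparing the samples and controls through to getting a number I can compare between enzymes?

I'd follow particle loss by scattering, use pyrene as supporting evidence, and save GPC for confirming cleavage. The main difference from soluble substrates is that surface area limits the rate, so keep particle size and concentration fixed and skip Michaelis-Menten fitting.

Practise with unlabelled polymer, then blend in 10% labelled. Try 10 mg in 2 mL acetone, or DMSO if needed, dripped into 10 mL stirred water with poly(vinyl alcohol) to keep spectra reproducible. Dialyse out the solvent, determine the solids content and check by DLS that the particles survive overnight in buffer at 37 °C. If they clump, lower the salt or add minimal poloxamer 188.

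Start with 0.2 mg/mL particles and 1 µM enzyme in 50 mM HEPES, pH 7.5, with 2 mM calcium chloride at 37 °C. Check each enzyme on a soluble substrate first. Include particles alone, enzyme alone and particles with PMSF-inhibited enzyme. Run one pilot, then triplicates in an incubator, reading at 0, 0.25, 0.5, 1, 2, 4, 8, 24 and 48 hours. Proteases digest themselves, so recheck activity in long runs.

Mix before each reading. Measure right-angle scattering with both monochromators at 500 nm, checking that it is linear with dilution, and record pyrene emission from 360 to 550 nm, exciting near 340 nm. Use DLS at the start, middle and end, because aggregation and settling can mimic digestion. Pyrene appearing in the supernatant after pelleting supports breakdown, but reports only on chain ends.

Follow I3/I1 (about 387 over 376 nm) at one temperature. In these polymers the label tends to start in water-like surroundings, so expect a rise of roughly 10% on degradation. Yours may differ, so check with dilute particles hydrolysed in 2 mM NaOH for 24 hours at 37 °C. The ratio can peak before digestion finishes and partly fall back, so compare times to the peak and don't convert it to percent degraded.

For your main number, normalise blank-subtracted scattering to the no-enzyme control and compare the time to 50% loss, quoting both concentrations. This is an operational half-time, since scattering is not proportional to mass. Repeat with a second particle batch, and try tenfold more enzyme before calling one inactive.

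Use GPC for starting polymer, the incubated control and the three digests, keeping one spare. Scale these up with unlabelled polymer, typically 2 to 5 mg each, stop with PMSF and freeze-dry the whole mixture so you retain the fragments.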